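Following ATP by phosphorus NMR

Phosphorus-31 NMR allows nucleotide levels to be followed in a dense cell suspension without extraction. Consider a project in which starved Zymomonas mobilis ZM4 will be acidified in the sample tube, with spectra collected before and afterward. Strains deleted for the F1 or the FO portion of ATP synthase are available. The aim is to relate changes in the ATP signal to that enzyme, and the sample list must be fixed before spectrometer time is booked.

Book a second, identically starved tube of every strain for a glucose pulse, and calibrate the signals before and after as absolute ATP per biomass. Starved ZM4 without F1 looks like a perfect blank after acid, but its fold response to glucose is also weak, although glycolysis requires no synthase. Without FO, cells still respond to both additions. Dense NMR suspensions may behave differently, so examine your own tubes: a mutant that gains less from glucose and finishes below wild type is an impaired blank. By default, present each acid time course without deducting either mutant's signal.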